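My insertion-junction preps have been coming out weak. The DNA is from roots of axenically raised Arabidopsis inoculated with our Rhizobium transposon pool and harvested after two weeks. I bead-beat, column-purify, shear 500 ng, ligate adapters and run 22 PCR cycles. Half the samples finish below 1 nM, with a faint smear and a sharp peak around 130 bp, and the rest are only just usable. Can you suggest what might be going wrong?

Most likely your 500 ng is mainly Arabidopsis DNA, leaving too few transposon junctions to amplify. The sharp 130 bp peak is probably adapter or primer dimer, which takes over when real template is scarce. Inefficient ligation and inhibitors from the roots are the next candidates.

To tell them apart, run a transposon qPCR on good and bad extracts, neat and diluted tenfold, against a standard curve of pure pool DNA. Low copy numbers mean too little bacterial DNA, while a shift of much less than 3.3 cycles on dilution means inhibition, which an extra cleanup should fix. Also take pure pool DNA through the whole prep. If that is weak too, check that shearing gives about 300 to 500 bp and replace the ligation reagents and adapters.

At the next harvest, separate the bacteria from the roots before lysis. Vortex and bath-sonicate the roots in buffer with a little Tween, remove them, and extract from the pelleted wash, pooling several plants per sample. This favours surface colonisers, so if you need internal bacteria too, grind gently, filter and spin out the debris at low speed before pelleting the cells.

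For the DNA you already have, process 1 to 2 µg if your kit allows and split it across several PCRs. Try severalfold less adapter, and do a 0.8x bead cleanup after both ligation and PCR. If that isn't enough, use a biotinylated transposon primer in the first PCR, capture the products on streptavidin beads, and follow with a nested PCR. Simply adding cycles mostly gives more dimer and duplicates. Remove the dimer before sequencing even the usable libraries, because it clusters very efficiently.

Your fallback is a brief selective outgrowth of the recovered bacteria, with the input pool treated identically to control for growth bias. Either way, plate a little of each root wash. You want roughly a hundred cells per mutant, since a strong library made from too few cells still gives noisy fitness estimates.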